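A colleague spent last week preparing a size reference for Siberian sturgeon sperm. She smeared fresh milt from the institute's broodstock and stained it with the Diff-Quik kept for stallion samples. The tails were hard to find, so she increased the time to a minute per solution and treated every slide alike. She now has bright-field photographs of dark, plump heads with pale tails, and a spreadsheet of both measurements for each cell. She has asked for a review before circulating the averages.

The averages should wait, because the stain may have made those heads plump. In the related Russian sturgeon, Diff-Quik swells heads despite fixation, markedly so at a minute per solution. Treating all slides alike leaves that error in all of them. Pale tails may also measure short if their tips are invisible.

Adjusting the clock is unlikely to help. In Russian sturgeon, even the standard schedule causes swelling, while five-second dips preserve heads but scarcely reveal tails. Plain eosin likewise swells heads with long exposure and outlines them poorly with short exposure. Spermac shows both parts at close to their electron microscopy dimensions.

That knowledge rests on limited work in one species, so I recommend starting with a few new smears:

1. Keep some cells from each sample unstained for comparison.
2. Place the other smears in Spermac fixative for 5 minutes, then air-dry them at 37 °C for 15 minutes.
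3. Stain for 1 minute in A and wash in tap water. Do the same with B and then C.
4. Let the slides dry in air and photograph them at 1000×.
5. Compare the heads with the unstained cells, or with electron microscopy values for Siberian sturgeon. Rounded or much wider heads suggest swelling, and unexpectedly short tails suggest unstained tips. Apply this check to the original photographs too.
6. If the new slides preserve shape and show whole tails, process the remainder and measure about 30 cells per male. Count the acrosome with the head and the midpiece with the tail, and make sure any reference uses the same boundaries.
7. Record cells showing an acrosomal filament separately, since their acrosomes have reacted.

If the original heads prove swollen, she should replace those measurements. There is no established correction factor that could rescue them.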